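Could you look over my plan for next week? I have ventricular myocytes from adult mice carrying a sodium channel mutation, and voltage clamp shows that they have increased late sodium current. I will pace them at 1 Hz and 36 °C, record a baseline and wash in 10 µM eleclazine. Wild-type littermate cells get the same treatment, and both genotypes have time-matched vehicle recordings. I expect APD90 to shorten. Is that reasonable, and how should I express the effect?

Yes, predict shortening. Reasoning from late current block to a shorter action potential fails in mouse myocytes with 30 µM ranolazine, which prolongs APD90, presumably through other channels. You are using eleclazine, the more selective blocker, so go ahead as planned.

For each cell, calculate 100 × (drug APD90 − baseline APD90)/baseline APD90, and compare the values with vehicle within each genotype. Shortening beyond drift supports a role for late current in delaying repolarization. Expect the wild-type cells to shorten too, since their small basal late current appears to contribute.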